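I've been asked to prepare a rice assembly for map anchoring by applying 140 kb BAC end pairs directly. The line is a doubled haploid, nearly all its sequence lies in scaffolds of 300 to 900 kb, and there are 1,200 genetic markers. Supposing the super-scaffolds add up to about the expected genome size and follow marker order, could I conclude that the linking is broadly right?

I'd be ordering pieces with links that report only their two ends, so I need to know what could lie unseen between those ends. When a link clears several whole pieces, neighbours can be sorted into different chains that overlap and count one another as gaps. That is why 30 kb rice scaffolds need intermediate joins, from a relative's draft for instance, before BACs are added.

But it requires pieces small enough to jump, and mine are at least twice the insert length. A BAC leaving one can't clear the next, so borrowing order would solve no problem here.

Agreement in span and marker order would therefore support the linking, though it wouldn't prove every join. I'll apply the BACs directly, require two consistent pairs per join, and anchor to the map.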